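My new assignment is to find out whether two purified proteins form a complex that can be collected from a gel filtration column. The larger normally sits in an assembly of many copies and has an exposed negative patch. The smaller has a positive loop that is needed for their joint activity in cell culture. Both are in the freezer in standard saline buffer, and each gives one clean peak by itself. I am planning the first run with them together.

If charge holds them together, salt is my biggest decision. I am tempted by 50 mM NaCl to keep the resin from grabbing anything, but a lone contact, screened and steadily diluted, might last at 5 mM and be mostly gone by 10. The culture result cannot reassure me, since avidity might be helping there.

So I will dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2, and stay in that buffer throughout. They get five minutes on ice at two small molecules per large one. If they precipitate, I need another approach.

I can afford to lose spare basic protein on the column, provided I never mistake that for binding. I need both bands eluting together on SDS-PAGE, judged against solo runs. A salty wash will retrieve what sticks, followed by a long re-equilibration.

These numbers have a slim basis, so I will map my own limit through 10, 20, 50 and 150 mM. I also want resin-free confirmation, using native mass spectrometry at roughly 5 mM ammonium acetate. Even agreement will leave open what happens in cells.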